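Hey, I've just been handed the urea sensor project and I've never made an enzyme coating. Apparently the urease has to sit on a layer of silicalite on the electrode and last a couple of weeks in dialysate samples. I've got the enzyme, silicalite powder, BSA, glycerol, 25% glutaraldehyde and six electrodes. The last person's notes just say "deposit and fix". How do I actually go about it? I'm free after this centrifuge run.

"Deposit and fix" almost certainly means drying on a silicalite layer, adding a drop of urease and BSA, and crosslinking it in glutaraldehyde vapour. Start with two electrodes, one with urease and one with BSA replacing it as a blank, so you have four left for adjustments.

Clean them with ethanol and water. Sonicate silicalite at 10% w/v in water for 20 minutes and spread a thin film over the sensing area, using about 0.2 to 1 µL depending on size. Bake at 150 to 200 °C for 20 minutes if the electrodes are bare ceramic or glass and metal. For plastic or membrane electrodes, dry overnight at room temperature. Rinse off loose powder and dry again.

Make about 50 µL of 5% w/v urease, 5% BSA and 10% glycerol in 20 mM phosphate, pH 7.4. Avoid Tris, which consumes glutaraldehyde. Spot on just enough to cover the silicalite. In a fume hood, wearing gloves and eye protection, put the electrodes in a closed jar above a little 25% glutaraldehyde for 20 minutes, clear of the liquid. Air dry for 15 minutes, then wash in buffer three times for 10 minutes each.

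Calibrate with about 0.1 to 20 mM urea in fresh dialysate, since its buffer and salts affect the signal. Expect a response within a few minutes and little from the blank. Dilute your samples if the curve flattens too early. If the film peels or the signal fades quickly, fix for 30 minutes. If it is weak or slow from the start, try 10 to 15 minutes and a thinner coat. Should vapour prove inconsistent, mix the enzyme solution 1:1 with 1% glutaraldehyde and spot it immediately.

Store the electrodes in buffer at 4 °C and run a standard daily through the fortnight. While the centrifuge finishes, check that the urease is alive: a little in unbuffered urea solution should turn pH paper alkaline within minutes.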